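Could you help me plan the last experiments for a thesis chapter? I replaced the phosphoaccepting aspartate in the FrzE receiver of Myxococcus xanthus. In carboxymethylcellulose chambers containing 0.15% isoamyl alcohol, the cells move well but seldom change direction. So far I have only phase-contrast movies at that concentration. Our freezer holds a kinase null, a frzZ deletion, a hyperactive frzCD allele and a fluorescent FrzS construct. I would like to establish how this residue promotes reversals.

First test whether it promotes them at all. The FrzE receiver is inhibitory, and losing that brake under strong stimulation can nearly stop reversals. At your dose, too much signal and too little can look identical.

1. Begin with a titration, which matters most. Run wild type, your mutant and the kinase null at 0, 0.03, 0.06, 0.075, 0.09, 0.15 and 0.2% isoamyl alcohol. Wild type should level off near 0.15%. A mutant without its brake should start above wild type and fall below it somewhere beyond half that dose, whereas an inactive one should stay low. Conditions can shift these doses, so locate your own crossover and compare strains on both sides. Do not force a saturating fit.

2. Weaken the pathway by deleting frzZ, which encodes an amplifier, in your mutant. Titrate the double mutant beside the frzZ single mutant. Excess signaling predicts that high-dose reversals return to roughly the single mutant's moderate rate. Insufficient signaling predicts no rescue. At 0.03% or below, expect the double mutant to resemble your receiver mutant, which would suggest that the two regulators act independently.

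3. Exclude alcohol toxicity by combining your substitution with hyperactive frzCD and filming without alcohol. The receptor allele alone should give frequent reversals. A sharp reduction in the combination shows that collapse does not require the chemical.

4. Use fluorescent FrzS in all these experiments, because stick-slip movements can pass for reversals in phase contrast and blur the comparison with the null. Image about every 15 seconds for at least 10 minutes per cell. Count only direction changes with a FrzS pole switch, and divide by tracked time.

If these predictions hold, write that the residue is needed to restrain signaling. Present over-signaling as a genetic inference, since the molecular reason that reversals stop is unresolved.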